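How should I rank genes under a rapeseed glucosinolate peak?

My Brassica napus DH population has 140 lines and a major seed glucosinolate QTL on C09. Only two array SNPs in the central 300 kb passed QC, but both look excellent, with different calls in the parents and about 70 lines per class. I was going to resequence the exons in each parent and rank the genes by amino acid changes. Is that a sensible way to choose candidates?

Accepted answer: First find out what happened to the SNPs that failed QC. Display their raw calls in chromosome order. Are they blank in one parent and the same 70 or so lines? If so, that parent may lack this piece of C09, often because A sequence has replaced it. Compare glucosinolate levels between the blank and called groups. Randomly scattered blanks are more likely technical.

Your two survivors could sit inside such a gap. Their probes may pick up the A homoeologue and report it as the other allele, giving exactly your ratio. That mechanism is an inference, and its frequency is unknown, so get independent evidence.

Use one primer pair matching both homoeologues, spanning several A/C subgenome differences, and Sanger sequence each parent. Overlapping peaks at those sites mean both copies are there. A-subgenome bases alone suggest C is gone. In that case, get long reads: depth relative to the chromosome average should be near zero on C, and two on A if it was replaced.

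Rank amino acid changes only once you know both parents have the genes.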